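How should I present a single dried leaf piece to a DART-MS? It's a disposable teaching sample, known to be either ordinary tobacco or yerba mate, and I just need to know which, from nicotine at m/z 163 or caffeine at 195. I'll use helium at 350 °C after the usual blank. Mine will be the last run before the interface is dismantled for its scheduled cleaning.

You might worry about having no chromatography, but with only two candidates and markers 32 mass units apart, you don't need it.

Putting a brittle solid in hot flowing gas does invite scorching and shedding. Dried leaves can leave particles in the inlet, and yours may well do so. That produces a wrong answer when one sample's debris is read as part of another. Here any debris comes from the very leaf you're identifying, and it will be cleaned out before anyone else runs. Browning won't turn either abundant alkaloid into the other, and you don't need the leaf back.

So just use clean forceps. Record your blank, hold the edge of the leaf in the stream until you have a clear spectrum, and see which of the two markers rises strongly.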